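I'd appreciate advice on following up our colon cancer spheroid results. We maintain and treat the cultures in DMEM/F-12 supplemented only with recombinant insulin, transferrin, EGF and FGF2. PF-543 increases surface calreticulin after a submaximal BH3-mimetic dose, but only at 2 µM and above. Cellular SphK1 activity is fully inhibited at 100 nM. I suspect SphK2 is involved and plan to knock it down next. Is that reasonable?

Your medium contains no serum or other added source of sphingosine-1-phosphate. A micromolar requirement can mislead when serum supplies that lipid and potentially hides SphK1 inhibition, but your cultures have no such supply. You can read the dose response as usual: blocking SphK1 alone is insufficient, which favors SphK2 involvement or an off-target effect.

Proceed with the knockdown in your current medium. Measure mimetic-induced calreticulin with and without 100 nM PF-543, alongside a non-targeting control. Enhancement from knockdown alone implicates SphK2, while enhancement only with added inhibitor suggests that both isoforms must be blocked.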